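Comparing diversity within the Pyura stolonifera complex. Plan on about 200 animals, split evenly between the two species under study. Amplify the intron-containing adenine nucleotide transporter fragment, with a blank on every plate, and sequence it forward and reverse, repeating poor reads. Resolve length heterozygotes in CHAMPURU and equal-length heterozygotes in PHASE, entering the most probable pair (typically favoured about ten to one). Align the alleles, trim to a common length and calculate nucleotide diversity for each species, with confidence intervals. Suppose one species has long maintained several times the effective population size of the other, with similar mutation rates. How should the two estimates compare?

Think about what happens to the two alleles in one of your heterozygotes. They are copied together, read as superimposed traces and then separated by software. With odds of about ten to one, PHASE will sometimes put a variant on the wrong allele, creating a haplotype the animal never carried. However, both bases at that position remain in your dataset. Nucleotide diversity depends only on base frequencies at each site, so swapping variants between an animal's alleles leaves the estimate unchanged. Even frequent phasing errors would matter for haplotype counts and trees, but not for this comparison.

An allele could also be lost earlier, if a primer mismatch stops it amplifying or its traces never resolve. That would tend to lower diversity, perhaps more in the more variable species. To erase a severalfold difference, though, you would have to lose most of that species' divergent lineages, which should show up as many failures or a marked heterozygote deficit. Modest dropout would only narrow the gap.

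Before collection, all these copies descended through the history of a single locus, which can be unusually shallow or deep by chance. Without recombination, the standard deviation of diversity from that source is roughly half its expected value, however many animals you sample, and recombination within the fragment reduces it. This makes the exact ratio uncertain, but would seldom reverse a severalfold difference. Intervals obtained by resampling animals will not include this variation.

You should expect the species with the larger long-term effective size to have clearly higher nucleotide diversity, by roughly the same severalfold factor, since neutral diversity is approximately four times effective size times mutation rate. About 100 animals per species is ample, and using the most probable phases is fine. Just treat the observed ratio as a rough, single-locus guide to the ratio of population sizes.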